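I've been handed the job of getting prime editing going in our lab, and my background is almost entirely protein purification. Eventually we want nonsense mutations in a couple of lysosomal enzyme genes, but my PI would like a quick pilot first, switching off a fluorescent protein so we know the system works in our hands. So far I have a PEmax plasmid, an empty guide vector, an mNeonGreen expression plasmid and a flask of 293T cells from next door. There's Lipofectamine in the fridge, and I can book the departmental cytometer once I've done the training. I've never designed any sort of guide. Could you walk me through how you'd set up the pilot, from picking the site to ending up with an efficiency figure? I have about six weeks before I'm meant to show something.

I'd install an early stop, look for dimming by flow and take the efficiency figure from sequencing, since the editor can dim a plasmid without editing it.

1. In week one, book cytometer training and put your actual mNeonGreen sequence into PRIDICT or PrimeDesign. Choose four pegRNAs in the first third of the gene, with stops close to the nick, ideally destroying the PAM. Start with 13-base primer binding sites and 10 to 16-base templates.

2. In week two, clone and sequence them, checking whether your vector supplies the scaffold. Include a non-targeting guide and a published HEK3 pegRNA as a genomic positive control. Borrow an mCherry plasmid and a Cas9 H840A nickase plasmid lacking reverse transcriptase.

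3. In weeks three and four, transfect three times in 24-well plates at 70% confluence. Per well, use 375 ng PEmax, 125 ng pegRNA, 25 ng of each fluorescent plasmid and 1.5 µl Lipofectamine 2000. Include untransfected and single-color wells. Also run each mNeonGreen pegRNA with nickase replacing PEmax, to measure dimming from targeting alone, which the non-targeting guide misses.

4. At 48 hours, run half the cells, comparing green in red-positive cells. Dimming beyond the matched nickase well roughly reflects editing. Extract DNA from the rest, and from the HEK3 wells at 72 hours.

5. By week five, send 250-base amplicons for deep sequencing. CRISPResso2 gives the percentage carrying your stop.

If only HEK3 edits, redesign your guides. If neither does, check transfection and the editor plasmid. For weak editing, add a nicking guide 40 to 90 bases away on the opposite strand, in the nickase control too.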